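Read hastily, a poor drug response in an AMPK cysteine mutant says that the enzyme is broken. Actually, when this energy sensor is made in bacteria, the replacement also removes a phosphorylation that steadies the drug pocket, possibly because the cysteine's oxidation normally drives it. The enzyme itself still works.

I also read that shuffling a trained neural network's connections can wreck its performance, probably by leaving some neurons under-inhibited. A random network with the right overall balance can do nearly as well as the trained one. In both cases, an unintended loss makes the altered feature look vital.

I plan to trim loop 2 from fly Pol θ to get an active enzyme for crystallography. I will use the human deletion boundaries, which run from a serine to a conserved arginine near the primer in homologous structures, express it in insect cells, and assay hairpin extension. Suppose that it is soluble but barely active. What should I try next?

I would have removed both a mobile segment and a probable substrate contact. That contact could be my missing phosphate, or my lost inhibition. If I concluded that the enzyme needs its whole loop, I might abandon a perfectly good way to trim it.

In fish Pol θ, the equivalent deletion owes its hairpin defect to one primer-binding hinge arginine, and keeping that residue gives roughly normal activity. The fly enzyme may differ, so my next construct will restore only that arginine. Alongside it I will make a deletion within the disordered interior, and change the arginine to alanine in the intact protein. I will titrate everything over a thousandfold range. If both trimmed versions work and the point mutant is impaired, the hinge was responsible, and I will take the shorter active protein into crystal trials.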